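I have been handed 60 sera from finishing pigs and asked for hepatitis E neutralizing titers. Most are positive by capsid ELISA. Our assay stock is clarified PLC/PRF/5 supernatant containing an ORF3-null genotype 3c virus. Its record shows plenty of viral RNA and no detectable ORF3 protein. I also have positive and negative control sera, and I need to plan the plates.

That abundant RNA deserves thought. ORF3 normally drives envelopment, but PLC/PRF/5 cells release the mutant almost as well as wild type, still wrapped in membrane. Antibodies cannot reach that capsid, so I could report positive pigs as negative.

I will strip the stock as I would wild type. I will add 100 µL of 10% (w/v) sodium deoxycholate to 900 µL of supernatant and incubate for 2 hours at 37°C, alongside a mock-treated aliquot. Then I will spin through a 50 kDa polyethersulfone filter at about 3,300 × g for 10 minutes and keep the retentate. If identically processed medium harms the readout cells, I will add buffer exchanges.

After titrating, I will try both control sera on both preparations. Dose-dependent neutralization by the positive serum only after treatment would indicate shielding. For the pigs, I will pilot 100 focus-forming units with fourfold serum dilutions for 1 hour at 37°C. The reciprocal 50% endpoints will describe anti-capsid activity, without establishing protection against circulating enveloped virus.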